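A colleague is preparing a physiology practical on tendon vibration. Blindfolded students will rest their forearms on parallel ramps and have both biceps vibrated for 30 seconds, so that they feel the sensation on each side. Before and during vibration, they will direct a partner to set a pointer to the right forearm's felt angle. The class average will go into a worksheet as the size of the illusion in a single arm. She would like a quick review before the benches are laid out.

The left ramp needs moving. When hidden forearms rest in parallel, adding left biceps vibration reduces the right arm's extension illusion by about 2–3°, even with a partner working the pointer. The worksheet could therefore start from a value about a fifth too low. That size is known for young men under prolonged vibration. If she wants to know whether it holds for her mixed class, she can compare left vibration on and off with parallel ramps, always vibrating the right. Each student would do both in random order with rests, and she would need enough students to resolve 2°.

Students will ask why the other arm matters. The brain probably makes some use of the difference between the stretch signals of aligned arms, although distraction or tactile interference from the nearby vibrator is also possible. She need not settle this, because turning the arm away helps in either case.

For the worksheet measurement, she should fix each left ramp pointing outward, perpendicular to the right ramp and equally elevated, which removes most of the influence.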